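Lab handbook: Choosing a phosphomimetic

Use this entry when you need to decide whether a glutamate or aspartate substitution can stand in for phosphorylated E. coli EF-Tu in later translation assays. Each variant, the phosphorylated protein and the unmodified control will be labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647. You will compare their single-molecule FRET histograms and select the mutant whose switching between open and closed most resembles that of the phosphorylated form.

1. Label each protein fresh and keep it unfrozen. Informal experience suggests that thawed samples sometimes gain a population near 0.9 to 1, despite flash-freezing in glycerol. Read as closing, it could make you pick the wrong mutant.
2. Record each protein's own fresh GDP histogram, since variants may really differ. Unmodified EF-Tu should be mostly open, making unexpected high FRET conspicuous.
3. Compare every thawed aliquot, in GDP, with its own reference, because one good tube cannot vouch for the next.
4. Use aliquots that match. If the fraction above 0.9 has grown, label again before ranking the mutants.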